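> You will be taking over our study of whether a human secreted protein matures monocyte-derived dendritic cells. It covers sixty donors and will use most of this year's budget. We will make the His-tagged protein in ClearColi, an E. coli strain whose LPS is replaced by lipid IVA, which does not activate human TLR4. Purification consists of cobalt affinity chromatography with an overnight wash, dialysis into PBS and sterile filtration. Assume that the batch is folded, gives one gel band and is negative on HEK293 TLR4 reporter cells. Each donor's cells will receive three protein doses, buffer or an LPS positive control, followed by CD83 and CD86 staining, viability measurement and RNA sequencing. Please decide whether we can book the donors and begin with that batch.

Booking sixty donors makes sense only if maturation caused by this batch can be attributed to the human protein. Folding and a single band argue against damaged protein or major protein contaminants. Conventional endotoxin is unlikely given the strain and the reporter result, and filtration removes live bacteria.

Leached cobalt deserves consideration because it can stimulate human TLR4 and mimic hypoxia, but dialysis and the negative reporter make it a lesser concern. Residual lipid IVA is known to antagonize human TLR4, so it could soften that negative result, although it should not itself mature the cells through that receptor.

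The larger difficulty is that ClearColi remains E. coli in other respects. It makes lipoproteins, which stimulate TLR2 at amounts too small to see on a gel. An overnight wash removes loose material but may leave lipids bound to the protein, while dialysis retains such complexes and a sterile filter passes them. As a matter of established cell biology, monocyte-derived dendritic cells respond to TLR2 ligands by raising CD83 and CD86, whereas HEK293 TLR4 reporters have little or no functional TLR2. The batch has therefore passed a test that is blind to a likely contaminant.

Nothing in the main design would expose this. A contaminant would rise with protein dose, be absent from buffer, spare viability and give a convincing inflammatory transcriptome in donor after donor. Even a mock purification could mislead, since it lacks the protein that may carry the lipid. Contamination is a serious risk here, not an established fact, but more donors would only make a false result look firmer.

The booking should wait for a pilot in about three donors, comparing this batch at matched doses with the same protein secreted from mammalian cells, which removes the bacterial source altogether. If both mature the cells with similar potency, the study can begin with the present batch. If only the bacterial preparation does, or neither does, the year's budget should stay unspent.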